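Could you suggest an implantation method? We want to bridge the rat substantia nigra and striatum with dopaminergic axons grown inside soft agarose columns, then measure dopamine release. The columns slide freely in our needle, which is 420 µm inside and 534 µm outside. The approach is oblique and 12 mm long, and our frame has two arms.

Most people would fear scraping the graft against the steel, but yours slide freely. I'm more concerned about the long journey behind an opening that faces forward. An advancing tube can swallow the material in its path, which then rams the contents from below.

Here, brain could pack the neurons and axons back toward the plunger, even within agarose that looks intact. The bridge would fall short, and you might put weak release down to poor neurons.

A 420 µm bore won't keep tissue out, so cover it until you reach the target. Take about 20 mm of polyurethane tubing with a 559 µm bore, and heat-seal the end. Trim the seal to 0.5 mm and slit it lengthwise three times, checking in gel that it holds going in and tears when pulled. Load the graft deep end nearest the tip, add the sterile sheath, open the dura and descend. With the needle locked, lift the sheath to split it. Finally, hold the plunger still with your second arm while you withdraw needle and sheath.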